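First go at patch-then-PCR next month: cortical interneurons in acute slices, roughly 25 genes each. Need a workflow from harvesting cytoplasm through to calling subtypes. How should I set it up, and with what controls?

I'd use reverse transcription, multiplex preamplification and then individual qPCRs. Spend this month validating intron-spanning assays on cortical RNA diluted to about 10 pg. Include Gad1, Gad2 and Slc32a1 for identity; Pvalb, Sst, Vip, Lamp5 and Sncg for subclasses; and Lhx6, Adarb2, Npy, Reln, Calb2 and Cck as support. Add Slc17a7, Aqp4 and Mbp for contamination, plus a reference gene.

Use baked glass, a freshly chlorided wire and 2 to 4 megohm pipettes holding 1 to 2 microlitres of RNase-free potassium gluconate internal. Add RNase inhibitor at about 0.5 to 1 unit per microlitre and recheck osmolarity. Approach under positive pressure, record firing within five to ten minutes, then aspirate gently for a few minutes while watching the soma shrink. Taking the nucleus improves yield, but makes genomic DNA controls essential. Withdraw slowly, break the tip into about 5 microlitres of RT-compatible lysis buffer, expel, spin and freeze on dry ice.

Reverse transcribe with random hexamers and oligo-dT, then preamplify for 18 to 20 cycles with each primer at about 50 nM. For SYBR assays, treat with exonuclease I, dilute five to tenfold and check melt curves. Nested PCR with gels is a good alternative if presence or absence is enough.

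Each day, run internal solution alone, a water blank, 10 pg of positive RNA and a mock harvest with the pipette held in the neuropil. The mock matters most, because it measures what you collect from surrounding tissue. Also process a few whole harvests without reverse transcriptase, and some pyramidal cells as biological negatives.

Set calling rules beforehand: require a GABAergic marker clearly above the mocks, then concordant subclass markers, checked against firing. Leave ambiguous cells unassigned, since a missing transcript may be dropout. Pilot on about ten fast-spiking or reporter-labelled cells to measure your detection rate, and log seal quality during each harvest.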